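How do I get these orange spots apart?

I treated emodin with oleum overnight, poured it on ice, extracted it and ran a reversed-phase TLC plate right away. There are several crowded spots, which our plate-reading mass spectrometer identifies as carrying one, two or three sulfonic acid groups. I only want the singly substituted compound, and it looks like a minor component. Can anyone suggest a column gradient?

Postpone the column, because those other spots will become your product. Emodin's extra sulfonic acid groups come off once it is out of oleum. Stir the whole crude, without neutralizing, in acetonitrile/hexane at room temperature. In around three hours, expect essentially one monosulfonic acid. Even the doubly substituted isomers go, with no heating needed.

Run fresh plates at one and three hours, spotting both layers and any dissolved solid so nothing hides in another phase. When the extra spots have vanished, confirm by NMR and purify on silica with 10:1 ethyl acetate/ethanol.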